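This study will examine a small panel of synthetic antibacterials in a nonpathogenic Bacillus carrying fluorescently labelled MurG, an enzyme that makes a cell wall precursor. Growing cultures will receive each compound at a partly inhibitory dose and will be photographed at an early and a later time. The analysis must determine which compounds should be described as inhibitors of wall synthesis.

MurG clustering will not determine classification, because in *B. subtilis* both lipid II binders and the ionophore valinomycin cause it. We will overlay GFP-MreB frames taken 30 seconds apart, scoring only unclustered, membrane-bound signal. Vancomycin and nisin should stop movement and valinomycin should not, which we will verify in our strain.

Persistence or loss of small MurG foci may add support, but we will abandon that idea if blind scoring fails to separate these three drugs. Only compounds that halt MreB will be listed as wall inhibitors.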